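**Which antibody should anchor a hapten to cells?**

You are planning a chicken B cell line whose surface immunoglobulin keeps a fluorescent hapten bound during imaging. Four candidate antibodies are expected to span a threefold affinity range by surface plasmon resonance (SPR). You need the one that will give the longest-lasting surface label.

**Watch for:** SPR may misorder such close candidates. Within one anti-insulin pair on immature mouse B cells, a clone about twofold weaker retains antigen around ten times longer. Your system differs, so take that as grounds for checking.

**Try:** Display all four as receptors and compare cells with equivalent expression. Load the fluorescent hapten, check occupancy against saturation, and add excess unlabeled hapten at your imaging temperature. Fit the decline above background to an exponential with rate koff. Select the well-loaded clone with the longest half-life, 0.693/koff.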